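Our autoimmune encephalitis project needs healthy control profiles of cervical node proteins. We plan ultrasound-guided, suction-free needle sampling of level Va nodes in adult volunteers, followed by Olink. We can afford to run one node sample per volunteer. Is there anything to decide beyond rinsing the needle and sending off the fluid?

Yes, the pass matters. Enter the same node twice, using a new 23G needle each time, and send the first 1 mL PBS rinse from needle two. The opening pass may look cleaner, but in these nodes it yields less protein signal and poorer agreement across people. Ordinary blood contamination is insufficient to explain the second needle's signal.

Also fill a matching needle completely with each volunteer's finger-prick blood and treat it identically. Targets no higher than this cannot be assigned to the node. Budget for that control, and spend your node slot on the second pass.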